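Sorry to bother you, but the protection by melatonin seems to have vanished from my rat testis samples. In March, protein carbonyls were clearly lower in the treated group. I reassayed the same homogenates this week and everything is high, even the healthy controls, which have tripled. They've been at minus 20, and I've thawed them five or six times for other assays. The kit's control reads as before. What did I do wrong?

Most likely the homogenates oxidized during storage and repeated thawing, and your March result still stands. Healthy controls tripling while the kit control holds steady points to the samples. Oxidation continues at minus 20, and each thaw releases more iron and lets the abundant polyunsaturated lipids in testis form aldehydes that add carbonyls to protein. That background can easily bury a treatment difference. It's an easy trap when several assays share one tube.

The other possibility is the protein normalization, which the kit control doesn't check. Thawing precipitates protein, so compare the raw carbonyl readings and protein concentrations with those from March. If mainly the protein values have moved, repeat that assay with fresh standards. Also check that you prepared the samples identically, especially any streptomycin step, because testis is rich in DNA, which reacts with DNPH too.

The quickest test is to homogenize tissue that has stayed frozen at minus 80, if you have any, from three healthy and three injured, untreated rats, and run it beside their old homogenates. If the fresh preparations resemble March, you have your answer and can redo the full set that way. If they are high too, look at sample preparation and pellet washing, if your kit uses it.

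For new homogenates, work on ice in buffer with 1 mM EDTA, protease inhibitors and about 0.005% BHT, if the kit allows. Snap freeze single use aliquots, store them at minus 80, and assay within a month, with all groups on the same plate.

If no tissue remains, the old homogenates can't be rescued. Report the March data, provided the groups were handled alike then, and record why this run was excluded. Any fixed testis could give supporting evidence through 4-HNE staining. Do check which of your other assays used the later thaws, since MDA, glutathione and enzyme activities may also have drifted.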